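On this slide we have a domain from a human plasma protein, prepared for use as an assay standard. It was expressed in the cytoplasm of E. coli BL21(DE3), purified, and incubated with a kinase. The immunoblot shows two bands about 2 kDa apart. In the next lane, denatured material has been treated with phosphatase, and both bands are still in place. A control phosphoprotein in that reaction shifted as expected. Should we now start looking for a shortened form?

Yes, we should. There is one circumstance in which I would ask you to wait, and that is when the protein carries N-glycans. Then a pair can withstand phosphatase, withstand PNGase F, and still merge when it receives both. You would have to test the deglycosylated protein before moving on, however good your control looked.

But look at where this material was made. Ordinary BL21 cells do not N-glycosylate proteins. Whatever sugars this domain carries in human plasma, our preparation has no N-glycans, and a PNGase F step would add nothing.

So we read the blot in the usual way. The enzyme was working and the gap remained, which makes phosphorylation an unlikely explanation for it. The protein could still carry phosphate that resists the enzyme or has no effect on migration.

Next, run the material saved before the kinase reaction, and see whether both bands were already there. Then probe for each end of the domain and measure the intact masses. Those results will tell us whether a piece is missing.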